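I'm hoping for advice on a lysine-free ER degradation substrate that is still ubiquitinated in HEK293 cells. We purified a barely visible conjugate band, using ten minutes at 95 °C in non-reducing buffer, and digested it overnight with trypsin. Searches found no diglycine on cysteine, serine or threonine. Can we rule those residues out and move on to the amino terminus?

Ruling them out would mistake possible loss for absence. Plentiful thioester and oxyester conjugates can withstand your workflow, but heat and prolonged alkalinity may erase a scarce signal.

First, denature fresh material in SDS at room temperature, avoiding thiol reductants and iodoacetamide. Next, carry a charged E2 and its active-site serine mutant through identical processing, and troubleshoot until both show diglycine. If your substrate remains blank, consider 3 hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C. Diglycine recovery there is untested, so compare digests on the standards. Even successful standards cannot prove absence.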